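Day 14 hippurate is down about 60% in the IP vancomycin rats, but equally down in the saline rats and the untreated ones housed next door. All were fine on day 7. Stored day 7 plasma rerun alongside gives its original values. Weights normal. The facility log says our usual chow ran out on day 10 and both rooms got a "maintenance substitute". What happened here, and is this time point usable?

The substitute chow almost certainly did it. Hippurate depends heavily on plant compounds that gut bacteria convert to benzoate, so a diet change can lower it within days. The untreated rats exclude dosing, and the rerun argues against assay drift.

Day 14 is usable for comparing concurrent groups on the same chow, although the lower baseline could mask a vancomycin effect. Don't interpret the change from day 7 as treatment, and assume other microbial metabolites shifted too.

Get the substitute's name, lot and formulation, and save some pellets. Restore the original chow for all groups together and resample after one to two weeks, when recovery in controls would confirm the explanation. If day 14 was your primary endpoint, repeat it with a reserved lot of chow.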